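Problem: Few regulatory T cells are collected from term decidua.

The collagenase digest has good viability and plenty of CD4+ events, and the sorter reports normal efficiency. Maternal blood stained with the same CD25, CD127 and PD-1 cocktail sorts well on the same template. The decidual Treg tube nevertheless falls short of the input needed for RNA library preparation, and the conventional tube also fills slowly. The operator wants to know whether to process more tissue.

The telling detail is the shared template. Decidual CD4+ cells are mostly effector-like, and some Tregs there express CD127, so a blood gate sends them to waste. More tissue would leave that bias intact.

Remedy:

1. Add CD26 and draw the decidual Treg gate around CD25-high CD26-low events, whatever their CD127 level. Conventional cells are largely CD26-positive.
2. Open the conventional gate to CD25-low/intermediate events, stopping short of the Treg boundary. Remove any PD-1 or CD127 condition. Expression data suggest that PD-1-high FOXP3-negative cells are conventional effectors, and rejecting them favours resting cells.
3. Leave blood on its CD25/CD127 gates.

Verification: This remedy rests on few donors and has not given consistent results across laboratories. Surface-stain an identically digested aliquot, fix it, and stain for FOXP3 and Helios. For the old and new Treg gates, divide the double-positive cells inside by all cells inside to get purity, and by all double-positive CD4+ cells to get recovery. Judge both across several donors, because a very pure gate can still miss many Tregs.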